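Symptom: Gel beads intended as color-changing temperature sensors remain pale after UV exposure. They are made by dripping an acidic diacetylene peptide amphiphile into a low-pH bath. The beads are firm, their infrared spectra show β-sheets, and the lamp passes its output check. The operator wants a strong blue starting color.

Diacetylenes develop color only when packed in a reactive arrangement, which firmness and β-sheets cannot confirm. The acid bath may be setting the fibers in a less reactive form.

Remedy: Expose the ungelled solution at pH 7, about 5 mM, with matched samples at pH 5 and 9. Track total absorbance over 400 to 700 nm for up to an hour and adjust toward the strongest response. If that condition is liquid, shape it within a PEG matrix at the same pH. The optimum is not established across peptides, so test each new one.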